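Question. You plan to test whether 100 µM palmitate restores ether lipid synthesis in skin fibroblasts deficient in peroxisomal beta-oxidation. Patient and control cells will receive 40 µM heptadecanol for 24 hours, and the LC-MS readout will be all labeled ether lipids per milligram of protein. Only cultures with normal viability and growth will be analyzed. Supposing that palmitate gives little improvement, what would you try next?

Model answer. Palmitate toxicity is the obvious worry, but the viability and growth requirement excludes dying cultures as the explanation.

More troubling is that one number represents several distinguishable products. When contributions behave differently, the static ones dilute a change and the opposing ones subtract from it. A neuron that fires at two opposite points in a stimulation cycle, for example, can score as unresponsive, because its two precisely timed peaks cancel on averaging.

The contributions here are ether phosphatidylethanolamine (PE) and ether phosphatidylcholine (PC). If only one recovers, the total will understate its fold recovery, and a useful supplement might be dismissed.

That happens in HeLa cells. Palmitate almost fully restores ether PE labeling in beta-oxidation mutants without changing their ether PC, and it markedly lowers ether PC labeling in wild type. The cause is unsettled and the evidence covers one dose and time, so in fibroblasts this is a suspicion to test.

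I would therefore quantify the classes separately, with PE(O-39:7) as the primary marker and PC(O-37:4) as the secondary one, after confirming that both are abundant and rise with labeling time. I would normalize each to its class standard and protein, then subtract the value from matched cultures without heptadecanol. If fibroblasts behave like HeLa cells, the patient's PE marker should rise, along with other labeled ether PE species, while PC stays flat. I would judge rescue from that rise, comparing the level reached with both untreated and supplemented controls.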